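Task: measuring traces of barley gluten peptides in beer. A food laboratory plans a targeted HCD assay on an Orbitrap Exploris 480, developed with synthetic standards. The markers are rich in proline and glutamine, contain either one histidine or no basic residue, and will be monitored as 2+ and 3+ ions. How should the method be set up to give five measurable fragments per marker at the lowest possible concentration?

Most people keep the normalized collision energy at 30 and inject more sample. That can leave much of the signal unused. These ions carry more charges than they have Arg, Lys and His residues, and such precursors generally favor lower energies, sometimes the mid-teens, even for a fifth fragment. A search beginning at 20 can miss the peak, and no single low value suits every marker. Infuse each standard and scan energies 4 to 42 in steps of 2 for every charge state. Adopt whichever setting makes that precursor's fifth-ranked fragment strongest.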